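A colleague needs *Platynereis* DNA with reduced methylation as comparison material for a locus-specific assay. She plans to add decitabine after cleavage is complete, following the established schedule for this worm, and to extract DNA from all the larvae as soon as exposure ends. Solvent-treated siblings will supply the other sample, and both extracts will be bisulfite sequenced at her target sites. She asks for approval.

Cytidine analogs mislead when defects are taken as proof of demethylation, as in early *Owenia* or *Nematostella* embryos, which suffer harm while losing little methylation. This plan uses a species and stage where decitabine removes more than half the methylation at assayed sites. The larvae would later die, but she collects only DNA, immediately after treatment, so their fate cannot affect her material. Her planned sequencing will give the level at each target. A comparison of other inhibitors is unnecessary, and I approve the plan as written.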